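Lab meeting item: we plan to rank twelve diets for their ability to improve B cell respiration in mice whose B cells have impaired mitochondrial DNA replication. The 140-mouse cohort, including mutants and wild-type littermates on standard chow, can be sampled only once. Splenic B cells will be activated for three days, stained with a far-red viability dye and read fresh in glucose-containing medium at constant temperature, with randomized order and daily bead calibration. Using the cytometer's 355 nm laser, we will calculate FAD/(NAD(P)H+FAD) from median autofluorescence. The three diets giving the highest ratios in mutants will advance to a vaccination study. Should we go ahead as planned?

Your ranking depends on a higher ratio meaning better respiration. There is a sound basis for that direction, since a weak respiratory chain allows NADH to accumulate and keeps flavins reduced, and restoring electron flow should reverse both. Your fresh samples, constant temperature, randomization and beads deal with most handling and instrument drift, and the far-red dye should interfere little. The 355 nm laser excites both fluorophores, although NAD(P)H emission spilling into the flavin channel will compress the differences.

The harder problem is that the ratio reflects a balance between supply and oxidation, without measuring the rate of either. A diet could raise it by reducing substrate supply, shrinking the NAD pool or consuming NADPH through oxidative stress. Three days of activation also changes cell size, glycolysis and mitochondrial content, so poorly activated cells could score highly simply because they contain little NAD(P)H. In glucose, cells with very little respiration can remain alive and pass your viability gate.

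Your chow controls will show how the mutation shifts the ratio, but cannot tell you why a diet shifts it back. Even choosing the diets closest to wild type would leave that ambiguity. Taking the highest three of twelve could actively favor harmful diets, and with one sampling opportunity you could not return to distinguish them from true rescues.

I would not go ahead with this selection rule, because the risk of advancing diets that do not improve respiration is substantial. Rank them instead by oxygen consumption per viable cell in the same day-three cultures, using oligomycin-sensitive respiration as the primary measure and autofluorescence as supporting evidence. Before sampling the cohort, confirm in a few separate animals that this assay resolves mutant from wild-type cells.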